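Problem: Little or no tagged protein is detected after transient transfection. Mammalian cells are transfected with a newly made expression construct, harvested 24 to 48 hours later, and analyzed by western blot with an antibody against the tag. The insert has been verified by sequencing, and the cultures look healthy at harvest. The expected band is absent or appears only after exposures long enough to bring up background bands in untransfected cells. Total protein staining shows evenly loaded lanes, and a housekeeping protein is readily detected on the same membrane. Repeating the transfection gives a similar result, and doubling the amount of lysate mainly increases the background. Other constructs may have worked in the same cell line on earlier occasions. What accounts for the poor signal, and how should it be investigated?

Poor transfection or a construct that expresses badly is most likely. Transfect a proven plasmid with the same tag alongside yours, spiking both with GFP plasmid.

1. Little GFP indicates poor delivery. Use fresh endotoxin-free DNA and low-passage cells at 70 to 80% confluence.
2. Good GFP with neither tagged protein visible implicates detection. Replace the antibody and check transfer.
3. If only the control works, sequence the whole plasmid, checking the promoter, Kozak sequence, tag frame and intervening stop codons.
4. If the plasmid is correct, suspect degradation or loss during extraction. Try 10 µM MG132 for four to six hours and lyse directly in SDS. Even SDS can leave some protein unextracted, so check on a parallel pellet whether adding 300 mM NaCl helps. Check the medium for secreted proteins, and avoid boiling multipass membrane proteins.

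Failing that, move the tag to the other end or codon-optimize.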